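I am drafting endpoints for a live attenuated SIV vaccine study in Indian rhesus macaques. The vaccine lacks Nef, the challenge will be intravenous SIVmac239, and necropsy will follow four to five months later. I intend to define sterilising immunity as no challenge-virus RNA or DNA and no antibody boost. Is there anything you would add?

Yes. Animals meeting that definition can still have lymph node CD8+ responses to challenge-specific Nef, most likely left by an infection they suppressed or cleared.

At necropsy, measure cytokine responses of mesenteric node cells to Nef peptides unique to the challenge virus. Stain spleen for wild-type Nef too, though support for that is anecdotal and limited to SIVrtTA vaccinees. Above all, run both assays blind against unchallenged vaccinees matched for vaccine and timing, since background could explain a signal. If only challenged animals react, report probable controlled or cleared infection and drop "sterilising" for those animals.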